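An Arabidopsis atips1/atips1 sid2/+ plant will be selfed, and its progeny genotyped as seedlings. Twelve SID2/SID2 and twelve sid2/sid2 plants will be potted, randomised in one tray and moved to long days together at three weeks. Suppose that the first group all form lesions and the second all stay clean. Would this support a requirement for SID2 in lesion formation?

Model answer: Poor induction cannot explain the clean plants, because their intermingled siblings form lesions.

The family segregates for a normally recessive allele, whose dominance may differ in a new background. Indeed, one sid2 copy suppresses atips1 lesions, probably because a signal falls below a threshold. This misleads anyone who predicts family ratios or identifies genotypes by appearance while assuming recessiveness.

This experiment does neither. Heterozygotes may well be suppressed, but both groups are genotyped homozygotes, so that cannot alter the comparison.

The usual conclusion stands, and no further group is needed. The result supports a requirement for SID2 in atips1 lesion formation under these conditions.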